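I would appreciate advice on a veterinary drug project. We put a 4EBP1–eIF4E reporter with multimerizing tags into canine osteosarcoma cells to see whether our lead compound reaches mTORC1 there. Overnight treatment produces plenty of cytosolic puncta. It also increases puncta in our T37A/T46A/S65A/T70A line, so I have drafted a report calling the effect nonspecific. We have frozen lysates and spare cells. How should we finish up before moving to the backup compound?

Hold the report, because your lead is still a candidate. A true mTORC1 inhibitor can raise puncta in both lines. The four alanines leave this reporter responsive, probably because mTORC1 directly or indirectly controls further sites.

First, blot those lysates for endogenous phospho-S6K and phospho-4EBP1. Loss of both supports pathway inhibition. Images cannot settle this, since phosphatases also influence puncta.

Next, rebuild the specificity control by converting all remaining serines and threonines in your mutant 4EBP1 to alanine. Also make a Y54A/L59A reporter, which cannot bind eIF4E and should expose aggregation that an already saturated control would conceal.

Then run wild type, your old mutant and both new lines with vehicle or Torin1, starting at 50 nM for roughly 12 hours. Score about 50 cells in each of three replicates within matched fluorescence bins. The fully substituted line must be just as punctate in vehicle as in Torin1. Experience elsewhere is mixed and dog cells may differ, so use this run to measure how much your old mutant responds.

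Finally, retest the lead. Keep it if wild-type puncta rise, Y54A/L59A stays diffuse and the blots agree.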